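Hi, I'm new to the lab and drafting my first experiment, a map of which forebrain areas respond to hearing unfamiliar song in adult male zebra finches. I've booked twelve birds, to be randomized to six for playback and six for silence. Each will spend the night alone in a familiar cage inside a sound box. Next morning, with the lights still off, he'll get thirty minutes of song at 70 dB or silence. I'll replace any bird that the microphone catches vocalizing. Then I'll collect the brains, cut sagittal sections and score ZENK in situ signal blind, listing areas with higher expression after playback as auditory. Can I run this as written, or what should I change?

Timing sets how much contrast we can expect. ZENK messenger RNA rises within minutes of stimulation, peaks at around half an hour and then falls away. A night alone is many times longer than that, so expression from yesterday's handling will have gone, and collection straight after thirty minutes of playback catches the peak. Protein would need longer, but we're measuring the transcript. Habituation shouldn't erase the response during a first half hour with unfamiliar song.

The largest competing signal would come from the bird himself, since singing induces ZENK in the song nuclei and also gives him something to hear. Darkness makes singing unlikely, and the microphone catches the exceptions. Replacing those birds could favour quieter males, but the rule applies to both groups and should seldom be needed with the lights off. But how would we know that a silent bird had kept still? We can't see him, and we reject him only for vocalizing. A stranger's song is a social provocation delivered to just one group, and any hopping it prompts would drive motor and somatosensory circuits during the very half hour our collection is timed to capture. Their ZENK would then look like a response to sound.

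We might hope that darkness prevents this, and argument alone can't settle it. It had to be shown experimentally that many males, possibly half or more, hop during playback with no light at all. The rate is poorly pinned down, but observing a few birds by infrared would expose the behaviour. Those that move tend to show expression around the anterior song nuclei that still listeners lack.

We should therefore record all sessions on infrared video and base the map on birds that stayed quiet and motionless, or we risk calling movement areas auditory. Apply one movement limit, set in advance, to both groups, and arrange enough spare males to replace at least half the playback group.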